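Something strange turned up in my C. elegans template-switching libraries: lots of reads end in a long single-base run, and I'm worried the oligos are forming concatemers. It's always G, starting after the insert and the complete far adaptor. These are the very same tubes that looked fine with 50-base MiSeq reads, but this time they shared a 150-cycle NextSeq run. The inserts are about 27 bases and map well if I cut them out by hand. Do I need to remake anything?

No, there's nothing to remake. The NextSeq uses two-colour chemistry, in which no signal is called as G. Your reads pass through the insert and far adaptor, run out of template, and are reported as G from there on. The 50-base MiSeq reads stopped before that point. Concatemers would instead show repeated copies of the switching oligo, usually ahead of the insert.

To process the run:

1. Trim the far adaptor as a 3′ adaptor in cutadapt, which also removes everything after it. Add --nextseq-trim=20, since these false Gs can have high quality scores and survive ordinary trimming.
2. Remove any barcode, UMI and template-switching Gs from the start as you did before, and discard reads shorter than about 20 bases.
3. Check that lengths peak near 27 bases and the mapping rate resembles the MiSeq result. If many reads remain long, check the adaptor sequence and orientation you supplied.

It's also worth counting SL1 and SL2 reads before mapping, if your protocol doesn't already deal with them, because a 22-base spliced leader leaves almost nothing mappable in a tag this short. Sharing long runs is fine in future, and 50 to 75 cycles is plenty when you book your own.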